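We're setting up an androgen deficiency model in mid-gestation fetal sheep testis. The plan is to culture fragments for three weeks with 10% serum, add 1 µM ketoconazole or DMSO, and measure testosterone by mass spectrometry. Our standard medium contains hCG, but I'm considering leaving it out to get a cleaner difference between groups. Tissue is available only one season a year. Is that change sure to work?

No. In human fetal testis explants cultured with serum, ketoconazole lowers testosterone without hCG, and keeping hCG in all groups can leave no clear suppression. The evidence for that loss is thin, its cause is uncertain, and results are mixed across laboratories. In sheep, treat it as a possibility to test. Removing hCG carries its own risk, because your controls may not keep secreting for three weeks.

Spend your first tissue of the season on this pilot.

1. Obtain testes from at least three fetuses at your intended age, and cut them into pieces of about 1 mm³.

2. Give every fetus four conditions, with several pieces in each. Use 0.1% DMSO and 1 µM ketoconazole in your standard medium, and the same pair in medium lacking hCG. Match the solvent throughout.

3. Renew the medium every 48 hours for the full three weeks. Store each week's collections separately, since strong early output could disguise a later collapse in one combined sample.

4. Measure testosterone and look first at the vehicle group without hCG. See whether it stays productive and above your quantification limit in week three.

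5. For each fetus, medium and week, calculate 100 × (vehicle − ketoconazole)/vehicle. Judge the media by these percentages, because significance in one and not the other doesn't establish a difference. The fall can be modest. It is about a third in second-trimester human tissue, and sheep may differ.

Should both media give poor suppression, try a range of ketoconazole concentrations and check tissue health. Should controls dwindle without hCG, try ending the culture sooner or adding the least hCG that maintains them, then verify that the drug still works.

Stay with your standard medium if it gives equal or better suppression. Switch if hCG blunts suppression and your controls last the three weeks without it.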